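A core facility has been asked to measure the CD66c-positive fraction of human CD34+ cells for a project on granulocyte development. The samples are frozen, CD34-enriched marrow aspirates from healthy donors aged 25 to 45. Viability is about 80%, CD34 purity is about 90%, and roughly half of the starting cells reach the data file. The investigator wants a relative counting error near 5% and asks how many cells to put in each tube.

The calculation begins with which gate will be scarce. In fetal liver at 16–22 post-conception weeks, CD66c and CD33 are broadly expressed among CD34+ cells. There, the negative gate may be limiting, and positivity must be mapped against stem cell markers before it is used for exclusion. These samples are adult marrow, so the usual expectation of a small CD66c-positive fraction is a suitable starting point.

Suppose that a tube starts with N cells. A fraction v is alive, a fraction p of those is CD34+, and a fraction f of those carries CD66c. If a fraction r survives handling and is recorded, the expected positive count is k = N × v × p × f × r.

Uncommon events arriving independently follow approximately Poisson statistics. Their standard deviation is √k, making the relative error 1/√k. An error of 0.05 therefore requires k = 1/0.05² = 400 positive events.

Rearranging gives N = k/(f × v × p × r). A few percent is the ordinary expectation for postnatal marrow, so take 0.03 as a provisional value. Then N = 400/(0.03 × 0.80 × 0.90 × 0.50), or about 37,000 cells. Starting with 75,000 allows for a frequency half as large. Controls need additional cells.

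The facility can proceed in the normal way.

1. Block Fc receptors and stain with titrated CD34, CD45 and CD66c antibodies and a viability dye.
2. Select live singlets, followed by CD34+ cells with dim CD45 and low side scatter.
3. Place the CD66c boundary using a fluorescence-minus-one control on marrow.
4. Replace the provisional frequency with the first measured value, since donors and clones vary, and adjust the input if needed.
5. Acquire at least 400 positive events per donor, and report their share of CD34+ events together with both counts.

Ordinary rare-event planning around the positive gate is sufficient for this request.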